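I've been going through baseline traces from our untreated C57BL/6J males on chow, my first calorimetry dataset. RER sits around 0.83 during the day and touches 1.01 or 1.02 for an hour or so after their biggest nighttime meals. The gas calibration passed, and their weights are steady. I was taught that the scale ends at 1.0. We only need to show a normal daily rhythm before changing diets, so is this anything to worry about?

No, those are normal traces for chow-fed mice. A daytime RER around 0.83 reflects mixed fat and carbohydrate use while they rest, and the rise to about 1.0 at night reflects burning a carbohydrate-rich diet.

The 0.7 to 1.0 scale you were taught describes fuel oxidation alone. After a large meal, mice also convert some carbohydrate into fat, which releases extra CO2 relative to the oxygen consumed and can push RER slightly above 1.0. An excess of 0.01 or 0.02 is also within ordinary measurement error. With a passed calibration and steady weights, there is nothing to fix.

For your baseline figure, exclude the first day or so of acclimation and plot two or three full days in 30 or 60 minute bins, with the dark phase shaded and food intake underneath. Report light and dark means using each mouse as one replicate. Keep the values above 1.0, since capping them would bias the nighttime average downwards.

Then go ahead with the diet change, using the same settings and time windows so each mouse serves as its own baseline. If the new diet is high in fat, expect lower nighttime peaks and a flatter rhythm.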